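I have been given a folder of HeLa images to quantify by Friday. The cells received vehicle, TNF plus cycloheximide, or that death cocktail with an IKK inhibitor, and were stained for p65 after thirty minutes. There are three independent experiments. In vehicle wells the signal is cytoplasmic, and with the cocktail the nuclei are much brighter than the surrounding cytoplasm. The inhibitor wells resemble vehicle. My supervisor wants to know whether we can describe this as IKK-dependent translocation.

A protein changing compartments under a death cocktail makes me pause. When a nuclear protein turns up in the cytoplasm of dying cells, it may have escaped along with many others, and an inhibitor could stop that just by keeping the cells healthy. In that situation I would need to image a related nuclear protein under each treatment.

Here, though, p65 starts in the cytoplasm and becomes concentrated in the nucleus. Nothing is being lost from the nucleus, and a failing barrier would tend to even out a soluble protein. Nonspecific release does not explain these pictures, so staining a nuclear paralog would not help answer the question.

I will do the usual analysis. I will outline nuclei and cytoplasm, subtract background, and calculate the ratio of mean nuclear to mean cytoplasmic intensity for each cell. Then I will average within experiments and compare the conditions, treating each experiment as one replicate. If the numbers agree with the images, I will report p65 nuclear translocation that is blocked by IKK inhibition.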